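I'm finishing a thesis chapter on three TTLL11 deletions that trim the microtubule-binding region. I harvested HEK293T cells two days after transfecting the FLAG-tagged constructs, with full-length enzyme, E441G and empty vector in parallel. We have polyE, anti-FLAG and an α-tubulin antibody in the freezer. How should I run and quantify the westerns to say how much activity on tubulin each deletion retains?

Get a β-tubulin antibody first. With only α marked, you could easily take the polyE band beneath it for β. In HEK293T cells, that position can hold an unidentified TTLL11 substrate whose modification persists when microtubule binding fails. Your deletions could then appear functional, even after subtracting E441G.

Separate the lysates on a 10% gel made with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% Sigma L5750 SDS, keeping the load in the linear range. Overlay polyE with the two subunit stains, then outline α, the intervening band and β individually. Run longer if the outlines touch.

For each lane, R is β polyE divided by total tubulin. Provided FLAG signals are comparable, retained activity is (R_deletion − R_empty)/(R_full-length − R_empty). Present the intervening band as a separate measurement.

Since support for that band is only qualitative, add an I594W transfection to see it yourself. It should remain while β fades. A deletion behaving likewise suggests faulty microtubule recognition, whereas one losing all three bands may be misfolded or catalytically impaired.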